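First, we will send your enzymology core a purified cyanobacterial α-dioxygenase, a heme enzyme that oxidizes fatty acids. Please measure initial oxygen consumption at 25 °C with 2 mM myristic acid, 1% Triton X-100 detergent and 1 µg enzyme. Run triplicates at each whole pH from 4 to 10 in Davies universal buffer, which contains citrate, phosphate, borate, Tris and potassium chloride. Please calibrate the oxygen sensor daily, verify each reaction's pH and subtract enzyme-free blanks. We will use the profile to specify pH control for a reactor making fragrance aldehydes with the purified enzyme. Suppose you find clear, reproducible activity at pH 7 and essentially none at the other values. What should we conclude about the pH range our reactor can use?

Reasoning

Activity at just one pH would be an unusually sharp profile. If catalysis needs one group protonated and another deprotonated, and both have a pKa of 7, the active fraction is one third at pH 7 and about one eleventh at pH 6 or 8. The neighboring values should thus retain roughly a quarter of the peak rate. Essentially zero on both sides requires something more, such as cooperative unfolding or interference from the assay mixture.

Measurement error is a poor explanation. Oxygen solubility barely depends on pH, the sensor is calibrated, each pH is verified, and blanks remove background oxidation. Those checks establish that the rates are real in this mixture, but do not establish why they vanish.

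Substrate availability could contribute. Myristic acid in Triton micelles has an apparent pKa well above the usual carboxylic acid value of about 5, so its charge and partitioning change near neutrality. That could depress activity on the acidic side. Ionization is gradual, though, and improves solubility at higher pH, so it hardly explains a collapse at pH 8 as well.

The buffer is harder to dismiss, because a constant recipe does not mean constant chemical species. Between pH 7 and 8, the free amine form of Tris rises about sixfold and the borate anion nearly tenfold, while protonated citrate becomes more abundant below 7. Amines and carboxylates can interact with heme or substrate-binding sites, and ionic strength shifts too. Inhibition by different components could therefore trim both sides of a broader curve, and every replicate would reproduce the distortion.

The result would show that the enzyme works at pH 7 in Davies buffer, while leaving the reactor's usable range undetermined. There is a substantial risk that the buffer makes the range look too narrow, although the responsible component is uncertain. Before specifying pH control, repeat pH 6 to 9 in half-unit steps using separate, overlapping buffers at matched ionic strength, including the one intended for the reactor.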